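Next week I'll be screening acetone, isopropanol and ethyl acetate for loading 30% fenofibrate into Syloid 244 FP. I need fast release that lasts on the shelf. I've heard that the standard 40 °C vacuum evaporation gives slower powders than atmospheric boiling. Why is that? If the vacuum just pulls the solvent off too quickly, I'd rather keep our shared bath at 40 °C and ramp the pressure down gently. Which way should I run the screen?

The reason has not been worked out. The two procedures differ in temperature and pressure together, so the effect cannot be assigned to either. Heat may keep fenofibrate in solution while it enters the pores, or vacuum may remove the solvent too fast. Your gentle ramp might work if the second explanation is right, whereas boiling works whichever is right.

Choose boiling. The penalty for cool vacuum evaporation is roughly 25 percentage points and occurs with all three solvents, outweighing their effect on initial release.

For each batch, use 2.4 g drug, 100 mL solvent and 5.6 g silica. Evaporate at 50 rpm, vented, at the solvent's atmospheric boiling point. After the last visible liquid goes, dry for 30 minutes below 10 mbar. Measure non-sink dissolution over 5 to 120 minutes, both fresh and after storage.

Expect isopropanol to give slower release and more crystals, and acetone to start well but fade on storage. Book the bath for yourself, and make ethyl acetate at 77 °C your lead condition.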